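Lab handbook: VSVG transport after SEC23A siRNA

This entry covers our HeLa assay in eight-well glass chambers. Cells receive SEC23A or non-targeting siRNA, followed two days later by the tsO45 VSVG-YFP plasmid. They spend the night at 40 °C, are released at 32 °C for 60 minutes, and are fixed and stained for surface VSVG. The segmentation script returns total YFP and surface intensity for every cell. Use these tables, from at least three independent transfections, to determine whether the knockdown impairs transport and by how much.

A single average, or one taken after discarding bright cells, can make a working knockdown look negative. Expect roughly 10% inhibition in low and medium expressers and roughly 30% in high expressers, probably because SEC23B suffices for modest loads. These figures are thinly supported, so check them against your own curves.

1. Retain all healthy, YFP-positive cells, especially the brightest, because they reveal lost capacity. Cells without surface signal also stay, as they may be the most inhibited.
2. Use unsaturated exposures and a titrated antibody. Never cut off expression where surface signal levels out, since export may become limiting there.
3. Compute transport as surface signal divided by total YFP, both background-corrected. This measures delivery per unit of cargo.
4. Sort cells into three YFP classes before comparing treatments. No cutoff is standard, so start with the brightest fifth of controls as high and halve the remainder. Apply the same boundaries throughout a replicate so that you compare like loads.
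5. Collect at least 50 to 100 cells per class, condition and replicate to steady the medians. If the high class falls short, image more or raise expression before calling the result negative.
6. Calculate R = knockdown median / control median for each class and replicate. Report 100 × (1 − R) as percentage inhibition for every class, with high designated in advance as primary. Averaging the classes would bury the defect again.
7. Test log R against zero across transfections, since these are the independent units. Test log R(high) − log R(low) likewise for load dependence.
8. Plot transport against YFP and look for curves that diverge as load rises. Shift the cutoff and compare within-class expression between conditions to exclude a binning artifact.
9. Include a SEC23A plus SEC23B knockdown as a positive control, because it inhibits even at ordinary loads.

A defect at high load does not establish one for endogenous cargo.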